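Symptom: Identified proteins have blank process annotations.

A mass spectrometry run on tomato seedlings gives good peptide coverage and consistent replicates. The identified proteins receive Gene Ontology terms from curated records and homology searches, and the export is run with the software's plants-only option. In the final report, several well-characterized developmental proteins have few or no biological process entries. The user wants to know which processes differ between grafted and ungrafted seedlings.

Some terms curated for plant proteins descend from, or regulate, terms marked as absent from plants. A filter that removes whole branches therefore deletes correct annotations. Compare the tables before and after export to check for this.

To fix it, allow all terms experimentally supported across green plants, plus plant-only terms and the ancestors of both. Review each taxon conflict against its evidence, keep real plant processes, and rebuild the ancestors after any rejection. Move excluded predictions to the most specific allowed ancestor along each upward path, recording the originals and treating the replacements as tentative.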